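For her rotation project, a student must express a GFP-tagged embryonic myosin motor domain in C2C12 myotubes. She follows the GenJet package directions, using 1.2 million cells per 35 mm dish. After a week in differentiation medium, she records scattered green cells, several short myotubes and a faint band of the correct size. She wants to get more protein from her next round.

**1. Would using more cells raise her yield?**

It is unlikely to help. The package method transfects trypsinized cells in suspension, which interferes with later myotube formation even at higher cell numbers. Stress from detachment and concentrated polymer is a plausible but unconfirmed cause.

**2. What should she do differently?**

She should grow an intact layer to around 95% confluence and transfect it in place. She lets 2 µg DNA and 8 µL GenJet associate in 200 µL serum-free DMEM for 15 minutes at room temperature. She then swaps the dish's medium for a second 200 µL of serum-free DMEM and drips in the mixture. Following 20 minutes at 37°C, she adds 2 mL warm growth medium. After 3.5 hours, she rinses with PBS and introduces differentiation medium containing 2% horse serum and 1 µM insulin, refreshing it daily.

**3. How will she know whether it worked?**

By day 7, she should see elongated fluorescent myotubes and a stronger band at equal loading. The timing has only modest support, so she should sample several harvest days for her construct.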